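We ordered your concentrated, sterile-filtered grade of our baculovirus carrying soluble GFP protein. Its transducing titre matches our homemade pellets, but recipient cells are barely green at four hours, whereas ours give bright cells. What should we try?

Most likely it's the final sterile filtration, which was the wrong finish for this cargo. Soluble GFP sits between the capsid and envelope, and filtering concentrated virus can sharply cut its delivery while sparing titre, possibly by shearing the envelope.

Keep using your pellets, or request a batch filtered through 0.45 µm PVDF only before concentration, then handled aseptically. That doesn't guarantee sterility, so culture a sample.

To confirm, filter half of a concentrated homemade prep through 0.22 µm PES, titre both halves, and compare four-hour cell fluorescence at equal, non-saturating transducing doses. If filtering changes nothing, compare harvest times and storage.

Filters also remove fluorescent debris, so trypsinise your bright cells and image them live by confocal. Diffuse GFP that still appears with cycloheximide indicates protein delivery, whereas rims or puncta suggest bound or endosomal material.

If final filtration is mandatory, measure the loss, even at 0.45 µm. Fusing GFP to a second copy of VP39 might help, but needs the same test.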